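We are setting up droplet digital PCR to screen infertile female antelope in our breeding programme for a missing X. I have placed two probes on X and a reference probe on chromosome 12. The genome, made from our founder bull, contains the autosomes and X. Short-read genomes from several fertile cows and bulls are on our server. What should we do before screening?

Your genome came from a bull yet lists no Y. That sequence could lie within X or chromosome 12, so a probe chosen by coordinates might give no positive droplets in healthy cows.

Scale your short-read coverage to each animal's autosomes and compare the sexes in windows around all three probes, counting zeros. Require cow/bull ratios near two for the X probes and near one for the reference. Relocate probes in windows under about 0.3, confirming Y origin by bull-only PCR. Because this threshold misses some Y, validate every probe in fertile animals of both sexes.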